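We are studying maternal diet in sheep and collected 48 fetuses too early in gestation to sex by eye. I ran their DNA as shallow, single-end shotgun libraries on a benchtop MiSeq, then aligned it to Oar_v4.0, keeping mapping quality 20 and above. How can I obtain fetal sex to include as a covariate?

Take your thresholds from the two clusters your fetuses form. This reference can pull female X-to-autosome coverage down to about 0.74 and male coverage to about 0.42, so the human 0.80 threshold misses typical females.

Using reads per base, divide X by each autosome. Calculate the mean (Rx) and its interval, Rx ± 1.96 × SD/√26. Plot Rx, confirm two modes, and place both thresholds between them. Start with intervals wholly above 0.65 for XX and wholly below 0.50 for XY, leaving others uncalled. Check these tentative values using identically processed adults of known sex.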